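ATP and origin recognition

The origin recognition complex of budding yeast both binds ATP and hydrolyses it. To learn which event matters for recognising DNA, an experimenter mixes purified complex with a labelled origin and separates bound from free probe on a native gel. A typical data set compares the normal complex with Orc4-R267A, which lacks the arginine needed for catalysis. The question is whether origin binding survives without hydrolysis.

Band intensity in this comparison depends on more than catalysis, because R267A also removes ATP's ability to strengthen binding under demanding conditions. At 150 mM KCl and 0.3 mg/ml competitor, expect ATP to increase the normal complex's shift roughly sevenfold and leave the mutant's unchanged. Mild footprinting assays miss this weakness.

To answer the question, keep the protein wild type and change the nucleotide. Run ATP and slowly hydrolysed ATPγS in adjacent lanes, then compare the fractions of probe bound. They should be similar, showing that binding persists when hydrolysis is suppressed.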